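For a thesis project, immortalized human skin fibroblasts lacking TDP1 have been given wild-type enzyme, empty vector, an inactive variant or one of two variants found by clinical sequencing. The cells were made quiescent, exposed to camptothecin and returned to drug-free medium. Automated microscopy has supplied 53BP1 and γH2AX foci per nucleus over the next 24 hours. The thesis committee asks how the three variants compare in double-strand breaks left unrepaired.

**Question 1. Which lines need more than microscopy, and why?**

All five need a physical break assay, especially any whose foci have gone. A focus is the cell's response to a break. In one genotype that response may last as long as the damage, while in another it disappears with breaks remaining, so a severe defect can pass for a slight one. Staining both proteins gives no independent check, because they act in the same pathway.

**Question 2. How is the comparison carried out?**

1. Set up neutral comets, starting from 25 µM camptothecin for one hour and tuning the dose for clear tails short of saturation.
2. Harvest untreated cells, cells at washout and cells after 24 serum-free hours, with matched vehicle controls.
3. Fix companion cultures for foci at that dose and those times, adding earlier points for kinetics.
4. Embed and lyse the harvested cells. Electrophorese in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3, for one hour at 0.5 V/cm.
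5. Record apoptotic-looking comets separately, as death also fragments DNA.
6. For each of at least three independent experiments, compute E(t) = treated mean tail moment − control mean tail moment, at t hours after washout.
7. Rank on E(24), give E(24)/E(0) as the unrepaired fraction, and let inseparable lines share a rank.

**Question 3. How should surprises be handled?**

When the assays disagree, condense the chromosomes prematurely. Fuse recovered and mitotic cells at about five to one in 50% polyethylene glycol, incubate with demecolcine for one hour at 37 °C, spread, and stain with Giemsa. Fragments above untreated levels, together with tails, indicate breaks that foci missed.

Compare the inactive variant with empty vector, since it may obstruct backup repair, and check expression levels. Reversed rankings rest on sparse evidence, and faulty signaling is an unproven explanation. Finally, an absent tail cannot exclude low-level damage.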